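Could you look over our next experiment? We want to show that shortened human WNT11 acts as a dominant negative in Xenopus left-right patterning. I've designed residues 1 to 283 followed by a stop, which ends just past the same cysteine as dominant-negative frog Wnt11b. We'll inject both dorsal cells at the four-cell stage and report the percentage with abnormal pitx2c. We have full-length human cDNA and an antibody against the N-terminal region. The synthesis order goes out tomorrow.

Add a construct ending at 271 to that order, plus another nearby stop if you can afford it. Expect 283 to accumulate poorly and inhibit weakly despite its native ending. The 271 form lacks the cysteine, yet reaches roughly wild-type abundance and, as mRNA, can rival the frog reagent. Leave your frog control unchanged, since the equivalent trim weakens it. Very few endpoints have been examined, so let your own comparison decide.

Keep all the new C termini free of tags and linkers. Inject the same amount of each mRNA into siblings, including full-length WNT11 and the frog dominant negative. Use your antibody to compare the human proteins after correcting for loading.

Replace "percentage abnormal" with separate counts of left, right, bilateral and absent pitx2c. Too much active Wnt11 mostly turns both sides on, whereas blocking it leaves more embryos with neither side stained. Your pooled score would treat these opposite effects alike.

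Take forward the truncation with strong accumulation and the clearest rise in absent staining. Then check nodal1 after plasmid injection and attempt rescue with wild-type ligand.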